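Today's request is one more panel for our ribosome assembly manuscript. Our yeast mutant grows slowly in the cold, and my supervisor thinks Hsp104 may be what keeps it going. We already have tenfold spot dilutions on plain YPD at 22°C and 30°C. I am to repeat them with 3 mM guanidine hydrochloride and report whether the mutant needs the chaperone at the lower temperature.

Suppose the mutant vanishes on the cold drug plate. That would look like confirmation, yet wild type can do the same: this dose becomes much more inhibitory between 30°C and 22°C, particularly in the dilute spots. Two blank rows cannot be compared.

The decisive experiment is deleting HSP104 in both mutant and parent, then growing all four strains without guanidine at both temperatures. Unless deletion reproduces the defect, I won't claim dependence.

For the drug panel, warming everything would remove the question, so I need a concentration chosen at 22°C. Published support is qualitative and supplies none. I'll use our usual dilutions across 0, 0.5, 1, 2 and 3 mM, with the parent at 30°C vouching for the batch. I'll photograph everything together and again later for stragglers. The strongest dose leaving reliable individual colonies must also cure a prion reporter at 22°C, or I can't assume Hsp104 is inhibited.

Then I'll divide each strain's treated growth by its untreated growth and ask whether the mutant's fraction falls below the parent's at that temperature.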